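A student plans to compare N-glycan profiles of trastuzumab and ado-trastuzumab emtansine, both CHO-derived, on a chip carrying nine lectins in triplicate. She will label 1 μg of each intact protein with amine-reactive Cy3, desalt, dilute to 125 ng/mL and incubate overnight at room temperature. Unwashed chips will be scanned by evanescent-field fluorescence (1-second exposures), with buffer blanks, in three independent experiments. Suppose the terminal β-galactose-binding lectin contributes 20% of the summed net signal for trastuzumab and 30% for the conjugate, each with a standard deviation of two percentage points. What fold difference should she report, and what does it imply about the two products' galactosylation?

The conjugate's galactose-lectin share is 30/20, or 1.5-fold higher, and the ten-point gap is well beyond the two-point scatter. Could the attached drug produce this? It would have to bind that lectin selectively or shield the sugars that the others recognise. However, each antibody carries only about 3.5 drug-linkers of roughly 1 kDa, scattered over many lysines, so consistent shielding is unlikely. DM1 has no galactose-like structure, and general stickiness would not single out one lectin. The straightforward reading holds. She should report a 1.5-fold higher relative signal, indicating more terminal β-galactosylation in the conjugate sample, although lectin shares are not percentages of galactosylated glycans.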